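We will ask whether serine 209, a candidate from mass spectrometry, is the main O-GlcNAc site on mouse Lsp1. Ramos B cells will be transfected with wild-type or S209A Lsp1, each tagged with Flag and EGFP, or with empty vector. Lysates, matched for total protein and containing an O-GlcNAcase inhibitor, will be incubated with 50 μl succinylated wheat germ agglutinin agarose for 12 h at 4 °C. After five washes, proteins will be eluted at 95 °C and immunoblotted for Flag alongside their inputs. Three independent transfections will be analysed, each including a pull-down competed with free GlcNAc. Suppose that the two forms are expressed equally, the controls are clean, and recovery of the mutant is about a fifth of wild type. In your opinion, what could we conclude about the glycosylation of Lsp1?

The obvious reading is that serine 209 is the main O-GlcNAc site on Lsp1 in these cells. Equal inputs rule out a simple shortage of mutant protein, competition by free GlcNAc shows that capture depends on sugar recognition, and removing one hydroxyl group abolishes about 80% of recovery.

That reading could be undone if the substitution weakened binding to O-GlcNAc transferase and so lowered modification throughout the protein. For this to mislead you, serine 209 would have to carry little of the sugar itself while controlling most of the modification elsewhere. That is a lot to ask of a serine-to-alanine change. The transferase generally engages flexible stretches of its substrates, largely through contacts with the peptide backbone, and Lsp1 is predicted to be mostly disordered, so there is little reason to expect this small change to disturb distant sites. Mass spectrometry also pointed to this residue independently of the mutation. Loss of the sugar attached there explains both observations much more simply.

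The remaining fifth is consistent with one or more minor sites. Because lectin capture is not strictly proportional to sugar content, the fivefold drop does not give the exact share carried by serine 209, nor the fraction of Lsp1 molecules that are modified.

The straightforward conclusion holds: tagged mouse Lsp1 is O-GlcNAcylated in Ramos cells, and serine 209 is its principal site, though probably not its only one.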